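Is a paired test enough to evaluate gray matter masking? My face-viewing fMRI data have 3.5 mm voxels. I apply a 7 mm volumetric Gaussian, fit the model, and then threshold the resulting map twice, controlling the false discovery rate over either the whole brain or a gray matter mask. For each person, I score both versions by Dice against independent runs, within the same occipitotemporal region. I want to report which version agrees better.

A smoother confined to gray matter averages fewer voxels than an unrestricted one of equal FWHM, so it can score better just by smoothing less. That would call for an unsmoothed baseline and a Gaussian matched on noise reduction. Your mask, however, enters after smoothing and model fitting. Both versions come from one map and contain exactly the same averaging.

So yes, go ahead. Subtract each person's two Dice scores, run your paired test, and report the mean difference with its confidence interval as the effect of restricting the correction to gray matter.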